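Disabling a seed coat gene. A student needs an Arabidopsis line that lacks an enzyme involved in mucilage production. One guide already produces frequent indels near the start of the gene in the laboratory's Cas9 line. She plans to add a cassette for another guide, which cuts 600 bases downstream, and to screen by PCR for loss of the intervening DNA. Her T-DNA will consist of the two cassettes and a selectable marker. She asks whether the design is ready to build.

Rejecting the second cassette would apply a knock-in precaution to the wrong experiment. When one guide already drives efficient repair from a donor, extra cassettes can reduce precise insertions severalfold while junction PCR still looks good. That evidence is limited and laboratories disagree, so for knock-ins, check full-length alleles against a one-cassette control.

This student has no donor. Her deletion forms by end joining, and each guide supplies one of its boundaries. She should build the pair as planned, amplify across both sites, sequence the shorter product and confirm that it is inherited.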